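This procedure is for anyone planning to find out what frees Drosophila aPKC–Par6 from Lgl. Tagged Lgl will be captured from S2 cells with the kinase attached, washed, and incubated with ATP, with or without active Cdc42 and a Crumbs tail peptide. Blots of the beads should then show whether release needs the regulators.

Release from a washed complex can depend on which nucleotide it meets first. At 16 °C, ATP alone quickly frees most overexpressed human aPKCι–Par6α from bead-bound Llgl2, but after ADP loading, efficient release also needs Cdc42 and Crumbs3. Whether fly proteins do this is an open question, so test them.

1. Divide one bead preparation into three, so that the starting material is identical.
2. Preload one portion with 10 μM ADP and 10 mM MgCl₂, since isolation may remove bound ADP and let ATP skip a regulated step.
3. Mock-load the others. One is the baseline, and the other will receive ADP with its ATP to reveal competition. Match its final nucleotide concentrations to the preloaded portion.
4. Add 100 μM ATP at 16 °C, with or without 1.4 μM active Cdc42, 100 μM GTPγS and 100 μM peptide. These starting amounts come from the human assay.
5. Measure bound kinase at 2.5 and 15 minutes to catch fast and slow release.
6. If simultaneous ADP suppresses release equally well, suspect competition. If only preloading suppresses it and the regulators restore it, make preloading routine.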